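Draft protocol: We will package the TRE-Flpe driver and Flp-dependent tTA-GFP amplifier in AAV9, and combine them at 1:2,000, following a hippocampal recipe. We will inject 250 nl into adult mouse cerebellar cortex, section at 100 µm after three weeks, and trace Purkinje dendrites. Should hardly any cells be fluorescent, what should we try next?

Comments: These conditions were tuned on a different target. Conditions adequate for a strong responder can leave a weaker one at background, so that less reads as none. Staining that detects the protein LRRK2 in human immune cells can miss it in normal mouse cells, probably because they contain less, and swapping antibodies may not help.

Swapping capsids could be equally premature. Your Purkinje cells may take up virus yet make too little Flpe to start amplification, which would be mistaken for failed delivery. With PHP.eB they need about 1:30, or 30–300 times more driver than CA1. I suspect a similar gap with AAV9, but it needs testing.

1. Keep the amplifier at 60% of the mixture, since switching on depends nonlinearly on genomes per cell.
2. Vary the driver to give 1:10, 1:30, 1:100 and 1:1,000, with replicates.
3. Include a constitutive red marker. If red is strong and green scarce, add driver. If red is weak, examine delivery and tropism.
4. Adopt the ratio that separates arbors slightly away from the injection centre.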